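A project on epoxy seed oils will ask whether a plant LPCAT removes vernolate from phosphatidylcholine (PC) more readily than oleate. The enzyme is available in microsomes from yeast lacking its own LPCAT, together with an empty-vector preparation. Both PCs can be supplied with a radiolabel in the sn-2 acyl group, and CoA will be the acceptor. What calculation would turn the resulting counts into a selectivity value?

Assay an equimolar mixture of the two PCs, and calculate selectivity both from acyl-CoA alone and from acyl-CoA plus free acid. The need for this follows from how the counts arise.

Released label can be recovered as acyl-CoA, C, which stays with the aqueous phase and protein, or as free acid, F, which enters the chloroform. Using v for vernolate and o for oleate, selectivity for release is:

S = (Cv + Fv)/(Co + Fo).

The customary readout is S′ = Cv/Co. Define each group's share in acyl-CoA as q = C/(C + F). Substitution gives:

S′ = S × qv/qo.

Thus the customary readout mixes enzyme preference with the fate of the products. For Arabidopsis LPCAT2 in yeast microsomes, oleate's share is large, while ricinoleate's is close to zero even with an unlabelled acyl-CoA trap. That makes the favoured ricinoleate seem scarcely used. Vernolate is a different fatty acid and need not follow either pattern, so all four terms must be measured.

1. Deliver 9 nmol of the mixed labelled PCs in benzene to freeze-dried microsomes (43 µg protein), and evaporate the solvent. Prepare empty-vector tubes in the same way.
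2. Incubate for an hour at 30 °C with 200 nmol CoA, 1 mg albumin and 10 nmol unlabelled oleoyl-CoA in 100 µl phosphate buffer, pH 7.2.
3. Extract with acetic acid and chloroform/methanol, retaining both phases and the protein.
4. Separate the chloroform lipids by thin-layer chromatography and count the free acids to obtain Fv and Fo.
5. Wash the aqueous phase and protein with chloroform. Saponify, acidify, extract, separate and count to obtain Cv and Co.
6. Express each term in nanomoles, subtract its empty-vector value, and calculate S and S′.

Agreement means that the two shares are similar, and S′ is adequate for this comparison. A clear gap means that S′ is distorted, in which case keep counting both phases and quote S.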